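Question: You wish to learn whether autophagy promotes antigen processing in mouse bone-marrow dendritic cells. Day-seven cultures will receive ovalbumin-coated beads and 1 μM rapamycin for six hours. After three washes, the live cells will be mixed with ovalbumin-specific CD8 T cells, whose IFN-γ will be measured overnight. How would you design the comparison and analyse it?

Model answer: Processing is observed only through later events, which the treatment may also alter. Whenever that is so, a change in detection can pass for a change in the thing detected. In dye-based antibiotic tests that include an enhancer, ampicillin can make resistant bacteria look dead, possibly by helping dye enter, and drug-free controls miss the error.

Here detection means T-cell stimulation and secretion, so suppressing either could falsely suggest that autophagy hinders processing. In human B-cell lines, rapamycin can lower IFN-γ despite washing, even with peptide requiring no processing, while viability, uptake and surface MHC-I look normal. In dendritic cells this is only a suspicion, which a drug-exposed peptide control would test.

I would allow for an overall fall, and titrate beads and minimal peptide to similar responses below saturation, since excess peptide can conceal suppression. For each I would calculate R, the response with drug divided by that with vehicle, and test ln R(beads) − ln R(peptide) across independent experiments. Equal falls would suggest general suppression. I would credit processing only with a difference that labelled-bead uptake did not account for.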